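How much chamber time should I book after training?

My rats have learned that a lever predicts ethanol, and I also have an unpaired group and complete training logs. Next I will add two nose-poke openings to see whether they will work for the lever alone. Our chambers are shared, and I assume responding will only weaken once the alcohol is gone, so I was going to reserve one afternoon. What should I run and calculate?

Best answer: Book about four consecutive test days. One afternoon could give you a false negative, because preference for an ethanol cue sometimes shows only on the middle days, or waits until the fourth. It may also be limited to sign-trackers, so use your logs now to mark which rats engaged the lever.

Remove the port and withhold ethanol. Give 2.5 seconds of lever for each of the first three active pokes, then for every second poke on average. The other opening does nothing. Allow 30 minutes from the first active poke, or quit after an hour without one.

Calculate paired (active − inactive) minus unpaired (active − inactive). Fit group, opening and day together, with preplanned, corrected contrasts, including sign-trackers versus other paired rats.

You can't count on brief habituation to save those days. The idea that exploring new openings hides the preference has not been established.

Do check your own day-by-day pattern, as labs disagree. The lag is one lab's ethanol finding, and elsewhere food cues often work in one sitting, with no mention of habituation.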